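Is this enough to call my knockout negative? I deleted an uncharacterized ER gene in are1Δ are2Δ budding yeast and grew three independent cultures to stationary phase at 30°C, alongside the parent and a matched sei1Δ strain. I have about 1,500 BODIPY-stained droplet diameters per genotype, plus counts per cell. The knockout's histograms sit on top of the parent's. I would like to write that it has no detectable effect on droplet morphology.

Yes, provided your controls pass the ordinary checks.

The case where I would distrust a negative from 30°C is dga1Δ lro1Δ yeast, which store only steryl esters. They have so few, small droplets at that temperature that even a seipin deletion appears nearly normal, and they need 24 hours at 37°C to bring the defect out.

Your strain is are1Δ are2Δ, so it lacks steryl ester synthesis and fills its droplets with triacylglycerol. Seipin defects are already strong in such cells at 30°C, and warming does not enlarge their droplets. You have no reason to repeat the experiment at a higher temperature.

Finish the analysis with the images you have. Confirm that sei1Δ shows the expected tiny and supersized droplets, check that segmentation has not discarded clusters, and keep empty cells in the counts. Plot each culture separately, treating cultures as the replicates. If the overlap holds, state that the deletion had no detectable effect on triacylglycerol droplet size or number under your conditions. That conclusion does not extend to steryl ester droplets, which these cells do not make.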